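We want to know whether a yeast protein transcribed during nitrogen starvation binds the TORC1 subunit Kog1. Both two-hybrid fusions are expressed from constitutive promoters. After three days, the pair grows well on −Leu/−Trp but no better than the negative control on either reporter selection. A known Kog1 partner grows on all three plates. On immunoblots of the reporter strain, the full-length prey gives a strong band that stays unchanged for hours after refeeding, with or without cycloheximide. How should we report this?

Colonies require reporter expression, which requires complexes, which require both proteins to be present. If nutrients sent the prey to the proteasome, even a binding pair could therefore fail to grow. That would call for agar containing 75 µM MG-132, 0.003% SDS and 0.5% DMSO. Here, however, the prey remains abundant and stable in fed cells, so proteasome inhibition has nothing to rescue. Score the ordinary plates as usual. The controls worked, so report that no interaction was detected with these constructs, remembering that fusion orientation can affect any two-hybrid result.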